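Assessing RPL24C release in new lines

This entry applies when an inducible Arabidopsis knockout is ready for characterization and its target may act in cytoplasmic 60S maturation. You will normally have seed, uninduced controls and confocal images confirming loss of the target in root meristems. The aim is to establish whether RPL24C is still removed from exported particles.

Most people would first tag RPL24C and expect a brighter cytosol, as in yeast or human cells. In Arabidopsis, that signal is high from the outset and decreases when release is blocked, even as more RPL24C stays on particles.

1. Introduce N-terminally tagged YFP-NOG1-1, because it is normally nucleolar and should leave particles only after RPL24C, an order inferred from yeast. BUD20-YFP is a less well supported alternative.
2. Examine uninduced roots and reject any reporter whose cytosol rivals its nucleolus. A dark baseline is what makes retention visible.
3. Check shuttling with 10 µg/mL leptomycin B, which should hold the reporter in the nucleus.
4. Image induced and control meristems at about three days, keeping settings fixed so intensities are comparable.
5. Score increases in mean cytosolic intensity minus background, because a ratio can rise through nuclear loss alone. Imaging evidence is slim, so let control variation set the threshold.
6. Analyze cytosolic 60S gradient fractions from callus six days after induction by mass spectrometry, normalizing to total signal. Require enrichment of RPL24C, NOG1-1 and BUD20, since other defects could move the reporter.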